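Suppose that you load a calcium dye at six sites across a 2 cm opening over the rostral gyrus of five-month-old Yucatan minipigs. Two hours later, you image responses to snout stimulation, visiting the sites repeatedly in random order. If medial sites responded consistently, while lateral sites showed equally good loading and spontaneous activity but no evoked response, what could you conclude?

Model answer: Drifting anaesthetic depth would be most people's concern, but repeated visits in random order keep it from favouring either side.

A lateral deficit also recalls the error of treating a change in what can be seen as a change in the tissue. In pigs of this age, skull remodeling buries lateral cortex over 1–3.5 months and spares the medial view. Long experiments therefore need medial injections and a search beneath the lateral rim for missing sites.

That process requires weeks of growth, and only two hours pass here. The opening still frames the cortex that was loaded, so the ordinary interpretation holds. Under this anaesthetic and stimulus, detectable responses are confined to the medial sites sampled. Keep all six sites in the analysis and report the pattern as a functional difference, with no offset or further bone removal.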